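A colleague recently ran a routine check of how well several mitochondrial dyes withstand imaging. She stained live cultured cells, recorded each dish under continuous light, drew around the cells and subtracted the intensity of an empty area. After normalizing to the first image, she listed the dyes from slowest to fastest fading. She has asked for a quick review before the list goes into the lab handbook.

The list shows how long cells remain fluorescent, which may differ from how long their mitochondria remain usefully labeled. Dyes such as MitoTracker Red can leave photodamaged mitochondria and light up the endoplasmic reticulum. That light falls inside her outlines, and subtracting an empty area leaves it untouched. It can even make cells brighter at first, so the order may be wrong.

She can reuse the recordings. The main revision is to segment mitochondria frame by frame with a recalculated automatic threshold, checking by eye that faint mitochondria are kept and reticulum is excluded. She should measure the original pixels within those masks, subtract background from the mean, normalize as before and show both curves together. If they agree and the label stays put, her list stands. Otherwise, the mitochondrial curve should set the order. Thresholding is a judgment call, so she should test nearby values too.

The handbook also needs separate columns for staining outside mitochondria and frames until mitochondria widen by a quarter. It should describe retention as usable signal, since bleaching, leakage and swelling all contribute.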